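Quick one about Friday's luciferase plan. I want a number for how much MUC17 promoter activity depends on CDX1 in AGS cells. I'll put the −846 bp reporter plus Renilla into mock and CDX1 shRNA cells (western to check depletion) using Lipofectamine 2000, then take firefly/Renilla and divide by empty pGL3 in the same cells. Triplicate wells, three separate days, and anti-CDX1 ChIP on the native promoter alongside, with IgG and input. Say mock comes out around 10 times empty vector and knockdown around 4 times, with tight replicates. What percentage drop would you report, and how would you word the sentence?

Firefly reports transcription from your promoter fragment, and Renilla corrects for how well each well was transfected and lysed. Dividing by empty pGL3 in the same cells then removes effects common to both plasmids. That matters because knockdown could shift Renilla expression itself, but such a shift would affect the MUC17 and empty-vector ratios alike and cancel out. Your 10 and 4 are therefore directly comparable.

I'd report a 60% drop, from (10 − 4)/10. Subtracting the empty-vector baseline first would give 67%, but 60% matches the fold values you'll plot. Average the triplicates within each day, calculate that day's drop, and give the mean and SD with n = 3.

Assuming the western confirms depletion, I'd write: "CDX1 knockdown reduced activity of the −846 bp MUC17 promoter reporter in AGS cells by approximately 60%, from 10-fold to 4-fold over empty pGL3 (Renilla-normalised; three independent experiments, each in triplicate)."

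Put the extent of depletion beside that figure. The 60% is the effect of the knockdown you achieved, and the remaining activity could come from residual CDX1 as well as other transcription factors.

If the ChIP shows clear enrichment over IgG, relative to input, you can add: "CDX1 occupied the endogenous MUC17 promoter, supporting a direct role in its activation."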